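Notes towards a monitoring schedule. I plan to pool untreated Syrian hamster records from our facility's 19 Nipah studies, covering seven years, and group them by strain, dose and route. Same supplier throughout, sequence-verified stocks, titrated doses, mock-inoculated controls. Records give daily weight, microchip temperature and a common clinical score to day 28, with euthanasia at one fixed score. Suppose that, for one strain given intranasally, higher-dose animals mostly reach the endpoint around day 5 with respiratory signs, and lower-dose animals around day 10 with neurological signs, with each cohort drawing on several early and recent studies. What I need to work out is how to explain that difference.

Pooling seven years could mislead if dose tracked study date, but both cohorts span early and recent studies, with the same supplier, verified stocks and endpoint. Drift is therefore an implausible source of a five-day gap with different signs.

A larger intranasal dose can injure the lungs quickly enough to reach the endpoint before brain disease becomes apparent. Animals given less survive that phase, allowing encephalitis to develop. I'll intensify breathing checks from about day 3 and neurological checks from about day 7, watching all animals for both and continuing daily monitoring to day 28.

The difference is best explained by dose, which determines whether lung or brain disease reaches the endpoint first.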